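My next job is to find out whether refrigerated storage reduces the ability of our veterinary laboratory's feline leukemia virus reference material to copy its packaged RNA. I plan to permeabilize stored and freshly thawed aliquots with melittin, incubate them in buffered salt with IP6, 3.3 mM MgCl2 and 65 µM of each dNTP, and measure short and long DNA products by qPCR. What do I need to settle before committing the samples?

I need a reaction that works well on good material, or I will be comparing two weak signals. It is tempting to assume that dNTPs and stable cores are enough. Yet permeabilized Moloney MLV at these concentrations also needs millimolar ribonucleotides, and it makes almost no 1.5 kb DNA without them. Whether the feline virus shares that requirement is an open question, so I should test it first.

I will split one freshly thawed aliquot and hold IP6 at 40 µM throughout. The first reaction will use my planned mix with no ribonucleotides. The second will also contain 6.7 mM ATP, adjusted to the buffer's pH so that I am not testing acidity. The third will have no ribonucleotides and less MgCl2. That one matters because ATP binds magnesium, and this virus might simply prefer less of the free ion. A fourth tube, lacking dNTPs, will show how much DNA comes with the preparation.

I will keep virus input and incubation time equal, run replicates, and compare qPCR yields with that background, paying closest attention to the long product.

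I won't try to rescue a weak signal by piling in IP6. With Moloney MLV, that recovers only a little synthesis when ribonucleotides are missing, and more than 160 µM is strongly inhibitory when they are present, despite better core recovery. Nor will I borrow GTP or UTP, since neither replaces ATP for that virus, although CTP does. DNA yield has to be my criterion.

The pilot will fix one recipe for all the storage samples. If the plain mix is well above background and already matches the others, I will leave ribonucleotides out. If reduced magnesium helps as much as ATP, I will optimize magnesium. If ATP alone improves the yield, every reaction gets 6.7 mM ATP.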